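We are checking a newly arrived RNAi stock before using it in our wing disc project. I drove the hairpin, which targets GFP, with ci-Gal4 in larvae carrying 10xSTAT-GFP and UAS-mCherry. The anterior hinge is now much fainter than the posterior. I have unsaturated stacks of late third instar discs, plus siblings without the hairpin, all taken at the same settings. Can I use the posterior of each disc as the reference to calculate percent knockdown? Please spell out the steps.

The fluorescence in these images arises when Unpaired binds Domeless, activated Stat92E drives transcription of the reporter, and the resulting message is translated into GFP. A compartment can dim because signalling has fallen or because the message is being destroyed.

The posterior becomes a misleading reference when RNAi removes Domeless or Stat92E. The pathway then stops restricting its own ligand, and excess Unpaired raises signalling in untargeted cells. Your hairpin targets GFP, so the receptor, the transcription factor and the control of ligand expression are all intact. You can go ahead with the comparison within each disc.

1. Set aside torn or badly folded discs, applying the same criteria to both genotypes.

2. Make a sum projection through the hinge epithelium, using a consistent depth.

3. Locate the compartment boundary with mCherry. Draw anterior and posterior hinge regions from anatomical landmarks, so that GFP brightness does not influence your outlines.

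4. Measure mean GFP in each region and subtract background taken from tissue where the reporter is inactive.

5. Calculate R = anterior / posterior for every disc. This cancels much of the variation caused by mounting and overall brightness.

6. Average R across the siblings without the hairpin to obtain R0. This accounts for the reporter's natural unevenness between compartments.

7. For each hairpin disc, calculate percent knockdown = 100 × (1 − R / R0).

8. Report the individual values, their mean and a confidence interval. If both discs from one larva were imaged, average them first.

Describe the result as the reduction in GFP fluorescence with this driver at your rearing temperature. Gal4 activity depends on temperature, so keep that condition the same when you use the stock in your project.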